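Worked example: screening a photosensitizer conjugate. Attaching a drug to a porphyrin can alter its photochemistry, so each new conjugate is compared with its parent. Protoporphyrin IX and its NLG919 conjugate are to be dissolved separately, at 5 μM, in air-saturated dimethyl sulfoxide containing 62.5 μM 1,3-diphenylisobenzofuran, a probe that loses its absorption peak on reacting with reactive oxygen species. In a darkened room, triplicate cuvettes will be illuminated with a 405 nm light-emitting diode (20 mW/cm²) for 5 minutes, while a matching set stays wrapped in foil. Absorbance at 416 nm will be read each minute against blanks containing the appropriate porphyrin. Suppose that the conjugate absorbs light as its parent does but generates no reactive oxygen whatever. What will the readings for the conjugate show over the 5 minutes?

A flat trace would require the probe to be stable under the lamp. However, diphenylisobenzofuran is read at 416 nm because it has a broad, strong band there, and 405 nm lies within that band. The excited probe can sensitise singlet oxygen and undergo photo-oxidation in aerated solvent without any porphyrin.

The size of this effect can be estimated roughly. At 62.5 μM, the probe has an absorbance of about 1.3 over 1 cm, against perhaps 0.7 for the porphyrin, so it captures most of the light despite some shading. Over 1 cm², the diode supplies about 20 μmol of photons in five minutes, while a 3 mL cuvette holds about 0.19 μmol of probe. Each molecule could therefore be excited dozens of times, and a bleaching yield of only 1% would destroy around half of the probe.

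Neither control removes this loss. The blank subtracts only porphyrin absorbance, and the foil-wrapped cuvettes test only dark reactions.

The illuminated conjugate cuvettes will therefore show a substantial, progressive fall at 416 nm, possibly losing most of the peak, even though the conjugate generates no reactive oxygen. The wrapped set should remain nearly constant. The parent should bleach the probe faster, although readings a minute apart could obscure the difference if both run to completion quickly. A meaningful comparison needs an illuminated probe-only control and excitation where the probe does not absorb, such as 630 nm, with initial rates corrected for the light absorbed by each porphyrin.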